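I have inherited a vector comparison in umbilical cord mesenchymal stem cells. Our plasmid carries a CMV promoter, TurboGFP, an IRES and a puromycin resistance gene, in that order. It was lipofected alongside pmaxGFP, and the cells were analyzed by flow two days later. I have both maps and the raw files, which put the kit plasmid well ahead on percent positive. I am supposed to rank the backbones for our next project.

Looking at the maps, I see that the ranking would also be a contest between two fluorescent proteins. It is tempting to treat them as equivalent because they are so closely related. Yet nonaggregating TurboGFP in place of the kit's aggregating GFP is expected to give dimmer cells and fewer scored positives, even if just as much DNA gets in. Autofluorescence swallows the faint ones.

My priority is thus a shared reporter. I will copy our insert into the kit backbone, keeping the translation start context intact.

Position needs matching too. Our GFP comes first in a bicistronic message, where I expect around two-thirds of the expression it would give alone. Behind the IRES it would be about threefold lower again. Moving the whole TurboGFP-IRES-resistance cassette takes care of this.

Next come equimolar transfections of the cord cells with our plasmid (A), the kit backbone holding our cassette (B), and untouched pmaxGFP (C). A nonfluorescent plasmid will define the negative gate. I want complete repeats on separate days, given the twofold swings that passaging, density and reagent can produce.

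For each day I will work out ratios of percent positive and of intensity. A/B answers the question I was given. B/C captures the insert, which here includes both the GFP variant and the bicistronic arrangement. The inherited files only provide A/C, which equals (A/B) × (B/C).

Should A match B with both below C, I will rank the backbones equal and attribute the gap to the insert. Should A lag behind B, the promoter and intron get tested first.

Last, I will check whether the positives form a shoulder on the negative peak, since that makes the count depend on brightness. I will say nothing about delivery without something like plasmid qPCR on isolated nuclei. There is little evidence on how large the reporter effect is, so I will rely on my measured ratios.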